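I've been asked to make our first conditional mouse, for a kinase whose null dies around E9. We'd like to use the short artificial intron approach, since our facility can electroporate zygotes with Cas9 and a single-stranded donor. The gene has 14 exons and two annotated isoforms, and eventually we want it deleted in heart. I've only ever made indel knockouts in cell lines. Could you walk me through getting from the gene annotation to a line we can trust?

I'd use the 189 bp SCON cassette in an early coding exon shared by both isoforms and expressed in heart.

- Insert at a splice-consensus site before essential kinase residues, within about 10 bp of the cut. Aim for exon pieces over 60 bp, with neither piece nor their sum divisible by three, so skipping shifts the frame. The cassette's donor can splice to the next exon, dropping the downstream piece, especially after Cre.
- Order the donor with 50 to 60 base arms, ensuring insertion destroys the guide target.
- Sequence founders and F1s from outside the arms, check copy number, and backcross twice.
- Confirm Cre-negative homozygotes express normally and germline-recombined homozygotes die around E9. Skipping varies between alleles, so compare with wild type by flanking RT-PCR and qPCR across that piece's junction with the next exon. Distant assays can look normal.
- Use Tnnt2-Cre for embryonic cardiomyocytes or Myh6-MerCreMer for adults, with identically treated Cre-only controls, then check cardiac splicing and protein.

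If no site qualifies, flox a frameshifting exon conventionally.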